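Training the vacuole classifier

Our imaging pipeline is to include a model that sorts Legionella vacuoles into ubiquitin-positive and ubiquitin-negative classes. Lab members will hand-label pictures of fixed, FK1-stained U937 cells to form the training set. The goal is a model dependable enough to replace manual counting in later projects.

1. Before labelling, image intact wild-type and dotA infections at matched, unsaturated settings. U937 staining usually works, but it varies by lab, and a model would learn any hidden coats as negatives.
2. Include a secondary-only sample to reveal background unrelated to FK1.
3. If FK1 itself drowns out the wild-type rings, try isolated vacuoles from both infections, since this removes the surrounding cytosol.
4. Train only on a preparation with distinct wild-type rings and almost no dotA rings, choosing intact cells whenever they qualify.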